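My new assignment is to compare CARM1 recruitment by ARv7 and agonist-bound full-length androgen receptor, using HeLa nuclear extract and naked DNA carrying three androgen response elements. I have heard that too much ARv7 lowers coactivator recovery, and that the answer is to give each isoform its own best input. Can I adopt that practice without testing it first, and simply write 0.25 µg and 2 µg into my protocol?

I can adopt separate inputs as my default, but those two masses are only places to begin titrating. The decline is established in exactly my system: roughly fourfold more ARv7 than its optimum brings down less CARM1, even if I remove free receptor first. Full-length receptor with agonist shows no such drop up to about 2 µg. However, preparation quality or ligand could contribute to that gap, so I need the optima for my own stocks.

I will take 0, 0.0625, 0.25 and 1 µg of ARv7, and 0, 0.5, 2 and 8 µg of full-length receptor, through the whole assay and probe for CARM1 and retained receptor. I will widen any series still improving at an end and verify any drop with another preparation.

What I cannot claim is that this gives a more accurate comparison than equal loading. It is workable, but that advantage has not been shown. I will therefore show absolute CARM1 recovery beside background-subtracted recovery per retained receptor.

My protocol will specify the peak or lowest plateau input from each titration, however unequal they are.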